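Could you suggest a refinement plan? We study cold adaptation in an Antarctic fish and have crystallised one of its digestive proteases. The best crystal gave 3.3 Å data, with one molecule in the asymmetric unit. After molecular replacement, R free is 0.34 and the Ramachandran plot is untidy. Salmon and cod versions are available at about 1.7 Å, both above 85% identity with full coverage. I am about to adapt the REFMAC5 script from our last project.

Check two lines in that script before reusing it. The hydrogen line should read MAKE HYDROGEN NO. Riding atoms look like free steric information, but with data this coarse REFMAC5 generally returns an R free about half a point higher when they are included. The weight line should specify automatic weighting, since resolution is a poor guide to choosing a fixed number.

Next, use ProSMART to make restraints from whichever homologue has the lower sum of global and local r.m.s.d. to your model. Refine for 40 cycles with jelly-body off, using EXTERNAL WEIGHT SCALE 10, EXTERNAL WEIGHT GMWT 0.02 and EXTERNAL DMAX 4.2. Feed the result into a new 20-cycle job, dropping the external restraints and enabling jelly-body at sigma 0.01. The first job repairs the geometry, and the second allows your enzyme's own features to emerge.

Repeat with the other fish and with both, judging by R free and MolProbity together. Hope for a drop of two or three points. The hydrogen advice is unexplained, may depend on version and does not address clashscore, so compare matched jobs if clashes persist.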